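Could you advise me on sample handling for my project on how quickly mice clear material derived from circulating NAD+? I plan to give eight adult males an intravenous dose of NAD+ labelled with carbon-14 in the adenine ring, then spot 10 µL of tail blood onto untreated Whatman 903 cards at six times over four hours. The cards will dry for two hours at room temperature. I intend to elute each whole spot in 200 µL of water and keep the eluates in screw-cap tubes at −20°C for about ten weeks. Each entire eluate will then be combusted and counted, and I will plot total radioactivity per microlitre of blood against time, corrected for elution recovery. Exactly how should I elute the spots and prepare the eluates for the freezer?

My first concern is that NAD+ is unstable in blood. Untreated cards will not reliably inactivate the enzymes that cleave it, and adding water could let them resume work. That would seem to call for acid, heat or inhibitors.

But what is being measured? You will combust the entire eluate and count total carbon-14. Whether the adenine ring ends up in NAD+, AMP, adenosine or hypoxanthine, it gives the same count. Breakdown in the sample therefore matters only if label leaves it.

Could it leave as a gas? These products are nonvolatile. Mouse uricase can release one purine ring carbon as carbon dioxide, but that is essentially a liver process and part of the clearance you are following. Microbes have little opportunity on a drying card or in a frozen tube. Radioactive decay is also negligible over ten weeks, given a half-life of about 5,730 years.

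Could label stay on the paper? Some will, but these compounds are water soluble at tracer levels, water lyses the cells, and you already correct for recovery. Heating or acidifying the spot could actually trap material by fixing protein in the paper. Precipitation during freezing does no harm either, provided everything goes into the combustion.

I would therefore keep your plan. Cut out each whole spot, submerge it in 200 µL of water in a screw-cap tube, and shake it for about 30 to 60 minutes at room temperature, using the same time throughout. Spin briefly, press the paper against the wall to drain it, and transfer all the liquid to a labelled storage tube. Cap it tightly and freeze it at −20°C, with no additive, heating or filtration. When you come to count, thaw and mix it, then transfer everything, with a small water rinse, to the combustion cup.

I am confident that this will preserve the total radioactivity for ten weeks and give you the intended curve for NAD+-derived material in blood.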